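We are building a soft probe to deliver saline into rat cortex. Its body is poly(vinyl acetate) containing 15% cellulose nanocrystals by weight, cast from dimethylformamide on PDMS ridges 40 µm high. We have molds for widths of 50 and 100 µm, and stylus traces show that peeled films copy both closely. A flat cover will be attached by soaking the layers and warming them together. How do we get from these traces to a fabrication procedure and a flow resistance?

Press the dried film on its mold before peeling, choose the 50 µm width, and calculate resistance from bonded cross-sections. Each choice follows from what happens to the channel.

A stylus records the dry depth, d. Soaking then softens the walls, and bonding deforms them, leaving a height h = rd, where r is the fraction retained. For film that is only cast, r is roughly 0.25–0.5, so 40 µm becomes 10–20 µm. Swelling cannot be relied on to compensate.

For viscosity μ, length L, flow Q and width w, ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. Because h is cubed, halving it multiplies predicted resistance by about five to seven at your widths. This is rough for deformed channels, but it shows that retention matters more than a faithful copy.

Casting must supply the shape, since embossing flat film at 90 °C barely marks it. Pressing then helps that shape survive, possibly by densifying the film. This gives the procedure.

1. Dry the cast dispersion under vacuum at 60 °C for one week.
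2. Press film and mold together between PTFE sheets at 90 °C for one hour. No pressure is established, so find the lowest that lets test pieces survive bonding. Accept slightly shallower grooves.
3. Cool and demold. Soften brittle film with water droplets, then redry it under vacuum at 60 °C for 30 minutes.
4. Press the cover likewise on its flat slab.
5. Soak both overnight in deionized water at 20 °C, align, and bond at 50 °C for 15 minutes.
6. Section spare devices to obtain h. Push air through the others underwater, accepting those that bubble only at the outlets.

Finally, the wet modulus is only about 5 MPa, so a wide roof can stick to the floor. Even pressed 100 µm channels can collapse once implanted. Evidence for 50 µm is limited, so check flow over time with your own depth and cover thickness.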